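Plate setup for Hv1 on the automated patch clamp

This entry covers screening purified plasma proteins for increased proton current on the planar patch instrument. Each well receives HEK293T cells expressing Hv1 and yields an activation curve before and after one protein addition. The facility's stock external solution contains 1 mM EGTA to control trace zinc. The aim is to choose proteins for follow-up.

1. Replace the stock with 100 mM HEPES, 100 mM NaCl and 10 mM glucose, pH 7.5. EGTA alone shifts activation by roughly −40 mV and can erase hits.
2. First run buffer, 500 µM albumin, 1 mM EGTA and albumin plus EGTA at equal pH. These wells reveal the masking on your instrument.
3. Screen without chelator, and keep hits that disappear in EGTA, because gating may simply be saturated.
4. Follow up with H140A channels, which bind zinc poorly, S3–S4 loop mutants and FRET, because zinc scavenging can also produce hits.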